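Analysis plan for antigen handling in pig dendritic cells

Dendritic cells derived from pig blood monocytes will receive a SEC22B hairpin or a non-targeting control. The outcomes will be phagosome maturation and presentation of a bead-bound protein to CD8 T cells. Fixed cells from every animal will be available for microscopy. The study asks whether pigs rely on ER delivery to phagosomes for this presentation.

Both outcomes also respond to IRAP loss, which in knockout mouse cells accelerates maturation and reduces cross-presentation. In GM-CSF mouse marrow dendritic cells, one Sec22b hairpin almost removes peripheral IRAP and syntaxin 6 staining, leaving TAP and LAMP normal. Because this is not established in pigs, we will co-stain each marker with SEC22B, image both groups identically without saturation, and plot marker against residual SEC22B per cell. Preservation in well-depleted cells will argue against this confound. Given marked loss, we will report knockdown effects and require separate evidence for an ER mechanism.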